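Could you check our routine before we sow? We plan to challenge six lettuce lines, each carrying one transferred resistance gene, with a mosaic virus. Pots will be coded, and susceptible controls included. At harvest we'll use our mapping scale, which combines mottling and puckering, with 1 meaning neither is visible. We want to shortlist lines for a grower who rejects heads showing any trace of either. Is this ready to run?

Scorer bias is the usual worry, but your coded pots take care of that.

More interesting is that one grade covers two responses. When only one improves, the other can conceal the improvement. A single gene can cut virus tenfold and relieve one symptom while leaving another intact, so a combined grade can wrongly dismiss it.

That could happen in your lettuce, but it would mislead you only if partial protection counted. Your grower rejects a puckered head however evenly green it is, and a grade of 1 identifies exactly the acceptable plants. Run the plan as written, and shortlist the lines that stay at 1 while the controls become diseased.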